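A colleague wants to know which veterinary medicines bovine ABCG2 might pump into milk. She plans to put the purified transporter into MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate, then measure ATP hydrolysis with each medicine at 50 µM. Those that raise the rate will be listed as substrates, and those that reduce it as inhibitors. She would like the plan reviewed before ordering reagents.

Her inhibitor list could contain substrates. With human ABCG2, 50 µM topotecan, a transported drug, slows hydrolysis in such discs yet accelerates it in liposomes. The cause is unsettled, and whether the bovine protein does likewise needs checking.

She should retest each rate-lowering medicine in liposomes against drug-free liposomes, then measure its own uptake with and without ATP. Uptake assays need validating for each medicine, so a negative alone cannot exclude transport. I would approve the screen with this follow-up, listing anything taken up ATP-dependently as a substrate.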